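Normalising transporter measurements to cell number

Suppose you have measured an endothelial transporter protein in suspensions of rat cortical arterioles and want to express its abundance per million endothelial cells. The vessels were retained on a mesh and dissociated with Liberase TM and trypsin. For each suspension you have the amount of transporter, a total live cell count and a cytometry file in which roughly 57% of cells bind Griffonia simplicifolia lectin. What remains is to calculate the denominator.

The denominator must come from a CD31 stain. Multiplying the cell count by 0.57 seems reasonable because the lectin is a familiar endothelial label in mouse brain. In rat arterioles digested this way, however, it binds vascular smooth muscle and spares CD31-positive endothelium. You would be dividing by the wrong cell type, and could understate transporter per endothelial cell by about half or more.

Support for this pattern is limited and laboratories disagree, so establish it in your own material.

1. Prepare fresh cortex free of meninges and myelin, digest it gently and filter it through a 10 µm mesh. Dissociate the retained arterioles apart from the filtrate, which carries capillary pericytes and parenchymal cells.
2. Test lectin-FITC together with anti-CD31-PE. They should label separate populations. Substantial overlap means that lectin alone cannot define smooth muscle.
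3. Include a viability dye, and put anti-CD11b on its own fluorophore to exclude microglia and perivascular macrophages.
4. Calculate smooth muscle (%) as 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ all live single cells. Obtain the endothelial fraction by dividing CD31-positive, CD11b-negative cells by the same total.
5. To verify the assignment, label another portion with lectin-FITC and PE antibodies against both CD31 and CD11b. Deplete with anti-PE beads, then capture with anti-FITC beads.
6. Compare the captured cells with whole cortex and the PE-positive fraction by quantitative RT-PCR. Acta2 and Myh11 should be enriched, and endothelial, myeloid, glial and neuronal markers depleted. Until then, call the 57% presumptive vascular smooth muscle.

Transporter per million endothelial cells equals 1,000,000 × transporter amount ÷ (total live cells × endothelial fraction), with all values taken from the same suspension. The existing lectin files cannot supply that fraction. Repeat the co-stain whenever the lectin product, enzymes or disease model changes.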